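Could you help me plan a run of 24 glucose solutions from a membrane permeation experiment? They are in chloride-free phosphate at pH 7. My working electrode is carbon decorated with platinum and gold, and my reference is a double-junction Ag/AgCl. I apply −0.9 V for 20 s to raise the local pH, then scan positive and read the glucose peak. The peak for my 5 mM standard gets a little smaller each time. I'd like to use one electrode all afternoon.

A peak that shrinks with use usually reflects material left on the metal that oxidizes the glucose, so that metal determines the cleaning. When nickel does the oxidizing and platinum just generates hydroxide, even slightly positive holds worsen reuse, possibly by keeping gluconate on oxidized nickel. That calls for about a minute at −0.2 V. Your electrode contains no nickel. Glucose reacts directly on noble metal, so ordinary brief anodic cleaning is appropriate.

1. Record a voltammogram in blank buffer and locate where the surface oxides form and where they are reduced. Use these positions for cleaning, since the local alkalinity fades after the pulse.
2. Cycle in that buffer until successive backgrounds overlap.
3. Measure a standard with your existing pulse and scan, without stirring.
4. Step briefly into the oxide region to remove adsorbed residues. About +1.1 V for a second or less is a reasonable first try, adjusted to your blank voltammogram. Keep chloride out, because it promotes gold dissolution.
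5. Step negative of the oxide reduction peaks until the current settles. This restores the bare metal.
6. Replace the solution, and keep the same timing for every measurement.
7. Repeat the 5 mM standard several times and plot raw peak current against run number. Choose the shortest, mildest cleaning that keeps it level.
8. Confirm that a blank returns to baseline and that a known glucose addition is recovered.
9. Calibrate using the final sequence, then measure the 24 samples, inserting a check standard after every six.

If the checks still fall, record another blank voltammogram. Smaller oxide reduction peaks suggest that you have lost accessible metal area, so inspect the coating before making the cleaning any harsher.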